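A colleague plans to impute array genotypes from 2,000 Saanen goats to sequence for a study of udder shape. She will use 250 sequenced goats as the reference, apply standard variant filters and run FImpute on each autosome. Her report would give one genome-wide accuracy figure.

Starting intact is right, although in sheep a few megabases can abort a chromosome. If that happens here, rerun without a suspect block and, separately, without equally many variants elsewhere. If only the suspect's removal helps, exclude it. Otherwise, investigate memory, inputs and other regions.

Her single figure could conceal bad stretches. She should cross-validate five-fold, masking withheld sequenced goats to array density, and average true–imputed correlations at masked variants per 1-Mb window. If all are high, the figure stands. If some sink below about 0.7, she should retain and flag them.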